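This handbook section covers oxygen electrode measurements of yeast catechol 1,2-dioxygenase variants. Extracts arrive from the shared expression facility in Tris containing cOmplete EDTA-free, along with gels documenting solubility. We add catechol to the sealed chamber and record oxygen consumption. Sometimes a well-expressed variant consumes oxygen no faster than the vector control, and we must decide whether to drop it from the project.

Flat oxygen traces arise from defective enzymes and from working enzymes disabled during preparation. The facility's cocktail can almost abolish turnover, whichever instrument measures it.

1. Lyse fresh cells with and without cocktail, avoiding EDTA, because sensitivity is established for only one enzyme.
2. Measure immediately and never freeze, because storage also causes false negatives.
3. Return cocktail to some untreated extract at the facility's dose and exposure time, because losing the recovered rate confirms interference.
4. Keep variants that work without cocktail, because their original traces misrepresented them.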